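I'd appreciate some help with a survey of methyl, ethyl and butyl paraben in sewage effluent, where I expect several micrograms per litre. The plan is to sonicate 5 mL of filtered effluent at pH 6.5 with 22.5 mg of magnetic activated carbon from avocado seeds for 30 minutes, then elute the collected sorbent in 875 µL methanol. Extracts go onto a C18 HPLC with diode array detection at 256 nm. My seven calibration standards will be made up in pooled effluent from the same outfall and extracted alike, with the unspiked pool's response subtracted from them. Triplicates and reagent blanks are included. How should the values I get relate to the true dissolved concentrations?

Let's start with the sorbent. Effluent organic matter will compete for the carbon, and methanol may not release everything, particularly butyl paraben. But our standards experience the same matrix and extraction, so those losses are built into each slope. For bias to arise, recovery must differ between samples and pool. With 4.5 g/L of sorbent against roughly tens of milligrams per litre of organic matter, all from one outfall, that difference should be small. Subtracting the unspiked pool removes its native parabens from the standards, and we leave the sample responses intact.

Next we consider detection. Enrichment is at most 5.7-fold, so 3 µg/L becomes up to 17 µg/L in the extract. That gives small but workable peaks for these strong absorbers. Broad background absorption mostly disappears on baseline integration, while a discrete co-eluting peak would add signal that calibration cannot correct. Methyl paraben, eluting earliest, is most exposed, so we should inspect its peak shape and spectrum, but nothing here suggests a substantial interferent.

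We should therefore get values close to the true dissolved concentrations, with the most scatter near the quantification limit. They need no further recovery or enrichment correction, and they exclude anything retained on the filter.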